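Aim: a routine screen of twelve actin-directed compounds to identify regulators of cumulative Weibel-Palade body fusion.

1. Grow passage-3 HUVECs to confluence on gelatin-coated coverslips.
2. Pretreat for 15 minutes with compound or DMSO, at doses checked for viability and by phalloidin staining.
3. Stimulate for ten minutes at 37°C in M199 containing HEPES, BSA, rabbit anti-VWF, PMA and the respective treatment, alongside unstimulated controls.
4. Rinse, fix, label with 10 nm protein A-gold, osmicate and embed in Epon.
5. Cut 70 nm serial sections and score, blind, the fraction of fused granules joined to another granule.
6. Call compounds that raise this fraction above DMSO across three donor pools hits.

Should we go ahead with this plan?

Several parts of this look suitable to me. Confluent, early-passage HUVECs should contain plenty of Weibel-Palade bodies, and PMA is an effective stimulus. Short pretreatment with checked doses limits toxicity, while serial sections help distinguish true connections from neighbouring profiles.

I hesitate over the antibody being present during secretion. Feeding antibody to live cells is a passive way to mark exocytosis only if binding leaves the cargo's behaviour unchanged. VWF is an enormous multimer that must unfurl and leave through the fusion pore. A bivalent antibody, especially a polyclonal one, can crosslink it there and hinder its release. The fused granule may then remain open longer, giving a second granule more opportunity to join it. The label could thus create the cumulative fusion being scored.

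Would the DMSO control cancel this out? It would if the antibody affected every condition equally, but actomyosin helps expel VWF from fused granules. A compound that modestly weakens squeezing could have a large effect against crosslinked cargo and little effect otherwise. Alternatively, an antibody-raised baseline could hide real hits. Unstimulated controls and additional donors would expose neither problem.

There is a related issue with counting at a single time. Granules that empty and collapse disappear from the denominator, so the fraction reflects how long structures persist as well as how often they fuse together. Trapped cargo would add to that distortion, and actin compounds can change persistence themselves.

I would go ahead only with two changes. First, I would omit anti-VWF during stimulation and identify fused granules after fixation, using serial-section continuity and a membrane-impermeant stain such as ruthenium red. Second, I would confirm hits by antibody-free live imaging of sequential fusion events before calling them regulators. I am fairly confident that the antibody poses a real risk of distorting the ranking, though less sure of the size or direction for any given compound.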